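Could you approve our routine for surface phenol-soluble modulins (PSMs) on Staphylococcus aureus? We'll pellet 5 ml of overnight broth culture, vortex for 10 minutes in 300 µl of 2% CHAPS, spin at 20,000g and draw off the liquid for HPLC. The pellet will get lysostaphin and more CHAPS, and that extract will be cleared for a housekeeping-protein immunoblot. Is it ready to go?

I paused at the digestion and clearing, because discarding part of a specimen can discard what you're counting, just as trimming a retina's edge lowers its cell total. Lysed S. aureus gives less PSM in CHAPS than intact cells do, possibly because spilled proteins or lipids take the peptides into the pellet. That is why a cleared lysate can't be read as total PSM.

For that loss to affect you, though, the cells must be broken before the peptide sample is collected. Yours is already in another tube when the enzyme goes in. It is an intact-cell wash, which is the right sample for surface PSM, so run the routine as written.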